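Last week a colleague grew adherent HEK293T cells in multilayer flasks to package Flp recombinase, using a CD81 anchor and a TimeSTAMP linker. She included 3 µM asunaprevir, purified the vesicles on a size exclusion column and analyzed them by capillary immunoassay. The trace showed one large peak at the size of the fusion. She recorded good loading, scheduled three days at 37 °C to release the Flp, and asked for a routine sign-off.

The trace supports loading, but I would repeat the production without asunaprevir. Vesicles made under this inhibitor can be expected to keep their cargo attached after the column, and a long warm incubation is unlikely to change that. Whether residual drug is responsible remains unknown. Protection during loading is probably unnecessary anyway, as some fusion appears to be sorted before the protease acts.

She should collect the new medium about two days after transfection, purify it, and assay or freeze the vesicles straight away. The existing batch can serve as her uncleaved comparator. She should load the same particle count in each capillary, include an unanchored Flp control, and calculate free peak area divided by free plus fusion area. The batch to keep is the one with the most free Flp per particle.

These expectations come from CD63 and Cre, so one aliquot tested at 0 and 24 hours at 37 °C is a worthwhile check. If free Flp remains scarce, her next construct should use the Synechocystis DnaB mini-intein with the C1A and S155D substitutions.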